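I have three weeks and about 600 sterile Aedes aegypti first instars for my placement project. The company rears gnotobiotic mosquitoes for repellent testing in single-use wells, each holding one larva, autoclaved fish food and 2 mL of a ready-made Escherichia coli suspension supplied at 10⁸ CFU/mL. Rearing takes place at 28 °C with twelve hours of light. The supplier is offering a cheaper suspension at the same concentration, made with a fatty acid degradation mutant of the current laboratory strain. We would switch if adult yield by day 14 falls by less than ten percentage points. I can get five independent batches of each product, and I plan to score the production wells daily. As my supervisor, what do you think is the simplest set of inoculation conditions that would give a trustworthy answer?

What must the comparison represent? You are choosing between two products as supplied, so I would start with 2 mL of each at 10⁸ CFU/mL under production conditions.

Do I need a dose series in case the mutant grows poorly? No. Each well starts with 2 × 10⁸ cells, and the company will use no other dose. If poor persistence or altered nutrition harms larvae, adult yield will capture it. A complemented strain would help explain a difference without changing the purchase.

Could the products look equal for a false reason? Contaminating microbes could support development in both arms and conceal a poor mutant. Single-use wells limit spread, but would not protect against contaminated food or handling. Sterile larvae on autoclaved fish food under this lighting should stall as early instars, so uninoculated wells provide a cheap check.

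Can I spare those larvae? Reserving 60 leaves 540, or 270 per product and 54 per batch. Assuming 80% yield, the standard error of the difference is √(2 × 0.8 × 0.2/270), about 3.4 points. With five batches each, the one-sided 95% margin is roughly 1.86 × 3.4, or 6.3 points. Using all 600 would shrink that by only a factor of √(270/300), about 0.95, so the check costs little. Batch variation could widen the margin considerably, however, and a true loss near ten points would remain unresolved.

What would I run, then? Three conditions: current product, mutant product and sterile diluent, with 270, 270 and 60 larvae randomised across positions. Count adults by day 14 against all larvae started, treat batches as the replicates, and switch only if the upper confidence limit on the loss is below ten points and the uninoculated larvae stall.

I expect the mutant to support development, but am only moderately sure that it will clear your margin.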